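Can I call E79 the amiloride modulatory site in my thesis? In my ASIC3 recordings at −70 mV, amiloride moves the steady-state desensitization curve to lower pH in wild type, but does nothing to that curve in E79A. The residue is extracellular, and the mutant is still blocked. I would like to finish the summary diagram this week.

Not yet. Overlay your drug-free curves first. E79A substantially moves desensitization by itself, so it may spoil the gating step while leaving binding intact. Then repeat the wild-type curves, with and without amiloride, at +50 mV in the same solutions, and compare the midpoint shifts. Expect to lose roughly four fifths of the shift as pore block weakens, as though the blocker had been a foot in the door. Check slowed decay and enhanced pH 7 responses individually, because those survive depolarization. A fading shift implicates the pore, though it cannot exclude additional sites.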